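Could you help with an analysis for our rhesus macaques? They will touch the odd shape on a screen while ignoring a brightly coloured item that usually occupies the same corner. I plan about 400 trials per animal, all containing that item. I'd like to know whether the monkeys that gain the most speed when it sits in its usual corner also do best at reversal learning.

Add distractor-free trials, and establish reliability before correlating. In online human search, this gain is robust on average but unreliable individually, especially without outliers. It also correlates with capture (rare-corner minus distractor-free time) scored from the same trials.

Correlate gains across repeated random halves and correct with 2r/(1+r), both including and excluding bivariate outliers on odd versus even trials. Your expected correlation cannot exceed √(gain reliability × reversal reliability).

If your colony couldn't detect that, improve the task first. If reliability suffices, report the raw correlation and one controlling for capture, scoring gain and capture from separate halves of the rare-corner trials.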